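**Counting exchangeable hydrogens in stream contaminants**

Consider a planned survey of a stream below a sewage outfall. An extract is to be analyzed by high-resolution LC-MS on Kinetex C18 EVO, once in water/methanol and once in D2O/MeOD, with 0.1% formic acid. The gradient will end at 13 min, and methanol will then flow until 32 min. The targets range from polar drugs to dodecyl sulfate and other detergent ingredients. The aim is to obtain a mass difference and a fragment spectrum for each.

Peaks in the gradient and peaks in the hold need different treatment. The former typically keep their times to within a few tenths of a minute. Among the latter, anionic surfactants with a polar head and a long apolar tail can elute up to about 10 min earlier in D2O/MeOD, gathering as taller, narrower peaks near the gradient's end. Reusing ordinary windows can thus lose both the spectrum and the match. Alkylbenzenesulfonates, alkyl sulfates, dialkyl tetralin sulfonates and long-chain perfluorinated acids all behave this way, in standards and in river extract. The reason remains unresolved, as does whether shape or charge marks a compound as susceptible.

1. Assign gradient peaks their ordinary times with a 0.4 min window, and examine unmatched ones individually.

2. Before fixing any late window, chromatograph dodecylbenzenesulfonate and a well-retained neutral compound in both solvent systems. Use unscheduled full scan and the entire hold, and extract the predicted masses at all times to measure each compound's movement. Every new MeOD lot requires this comparison again.

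3. If the surfactant is displaced forward, acquire and match all late targets from about 2 min before the gradient ends, here 11 min, to beyond their ordinary times. Give priority to the 3 min after the gradient, here 13 to 16 min. These boundaries are an untested starting choice and should be adapted to the standards. The later boundary matters because some compounds near the start of the hold remain in place.

4. Locate the sample's surfactants by mass in the full scans, and support each assignment with neighboring homologues. Acids with one exchangeable hydrogen retain their ordinary m/z in negative mode, since ionization takes away the only deuterium. Dodecyl sulfate therefore remains at 265.148.

Whenever a late surfactant appears to have vanished, search back into the closing minutes of the gradient before recording it as absent.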